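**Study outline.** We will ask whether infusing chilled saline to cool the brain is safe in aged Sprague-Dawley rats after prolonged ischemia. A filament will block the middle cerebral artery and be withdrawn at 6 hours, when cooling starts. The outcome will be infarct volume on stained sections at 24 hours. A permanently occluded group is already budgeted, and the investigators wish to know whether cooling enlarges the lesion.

**Primary comparison.** Cooled rats will be compared with rats that receive body-temperature saline after filament withdrawal at the same 6-hour mark. The permanent group will be retained with a sham withdrawal, and allocation to all three groups will be random.

**Rationale.** Permanent occlusion cannot be assumed to give the largest lesion. In adult male spontaneously hypertensive rats with a snare, 24-hour infarcts after 6-hour release are about one and a half times the permanent size, while those after release at 2 to 4 hours are about equal to it. Such an effect could be wrongly blamed on cooling. Laboratories disagree on the result, and our animals and method differ, so we will test for it.

**Model check.** Blinded assessors will compare infarct volume and swelling between the uncooled withdrawal group and the permanent group, 24 hours after onset, with reflow confirmed. An excess will prompt an endpoint at 7 days or later before any claim of greater tissue loss. Its absence will end the allowance in future protocols.

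**Conclusion.** Cooling will be declared harmful only on the primary comparison.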